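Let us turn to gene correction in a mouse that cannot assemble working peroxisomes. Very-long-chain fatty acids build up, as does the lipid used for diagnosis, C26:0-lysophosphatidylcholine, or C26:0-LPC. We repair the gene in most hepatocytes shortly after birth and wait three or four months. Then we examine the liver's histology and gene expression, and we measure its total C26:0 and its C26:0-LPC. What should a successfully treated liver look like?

You might say that everything normalizes. Histology, gene expression and total C26:0 should come close, but expect C26:0-LPC to stay about where it is without treatment, even inside that liver. Sharing a fatty acid does not make two lipids share a fate. The total counts chains released from many lipids, so it can conceal one small, unchanged pool. For every marker, ask what is actually assayed, what supplies it and what clears it. We do not know why this one persists, or whether it does so beyond these first months in mice.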